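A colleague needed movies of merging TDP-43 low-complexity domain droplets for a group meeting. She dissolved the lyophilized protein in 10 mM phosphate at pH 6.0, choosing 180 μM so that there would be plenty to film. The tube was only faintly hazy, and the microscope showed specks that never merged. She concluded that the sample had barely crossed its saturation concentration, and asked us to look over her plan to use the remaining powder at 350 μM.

She should go down to about 40 μM instead. More protein raises the equilibrium droplet volume, but a sticky domain dissolved straight into buffer can stall as tiny droplets that do not fuse. These may scatter little light, so faint haze does not show that she is near saturation.

Her existing tube offers a quick check. She should dilute a portion twofold with the same buffer and watch for several minutes. Larger droplets and increased cloudiness would point to stalled growth, although merging may need further dilution.

She should then prepare fresh samples at 20, 40 and 80 μM and match their final pH, since more powder brings more residual acid. Imaging them at equal ages, she should choose the one with micrometer-sized droplets and the largest share of contacts that merge. A parallel thioflavin T sample will show how long she can film before fluorescence starts to rise.

The suggested concentration rests on limited observations of one tagged construct, so her own series should decide the matter.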